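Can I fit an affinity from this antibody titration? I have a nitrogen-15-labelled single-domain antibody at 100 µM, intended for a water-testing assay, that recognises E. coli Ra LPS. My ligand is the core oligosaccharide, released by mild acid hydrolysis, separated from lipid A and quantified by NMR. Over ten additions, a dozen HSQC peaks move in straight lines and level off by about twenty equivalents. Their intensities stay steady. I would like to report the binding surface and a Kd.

Yes, you can analyse this as an ordinary titration.

Trouble with rough LPS arises when the molecule is intact. Its lipid A chains drive aggregation, and poor dispersal can leave the protein with far less accessible ligand than you added. A true binder may then look inactive. In that situation you would start with smooth LPS, whose O-antigen improves dispersal, and you would not fit a Kd to the total concentration.

Your ligand has been separated from lipid A. It is a soluble sugar of known concentration, so the amount added is available to bind, and changing to smooth LPS would only introduce aggregates.

1. Confirm that the ligand stock and protein were in matched buffer and that the pH stayed constant. Correct both concentrations for dilution at each addition.
2. Follow each assigned peak through the series and calculate Δδ = √(ΔδH² + (0.14ΔδN)²) relative to the ligand-free spectrum. Straight paths with steady intensities are consistent with a single binding event in fast exchange.
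3. At the final point, flag residues whose shifts exceed twice the standard deviation of the shifts. Display them on your structure or model and check that they form a patch.
4. Fit those residues to Δδ = Δδmax × [(P + L + Kd) − √((P + L + Kd)² − 4PL)]/(2P), where P and L are the total protein and sugar concentrations. Use one shared Kd and a separate Δδmax for each residue. This expression allows for the ligand taken up by the protein.
5. Inspect the residuals, check that fits to individual residues roughly agree, and report the uncertainty along with the buffer and temperature.

Describe the result as the affinity for the isolated core oligosaccharide, since that is what was in the tube. The patch gives you the binding region, although it does not establish how the sugar is oriented.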